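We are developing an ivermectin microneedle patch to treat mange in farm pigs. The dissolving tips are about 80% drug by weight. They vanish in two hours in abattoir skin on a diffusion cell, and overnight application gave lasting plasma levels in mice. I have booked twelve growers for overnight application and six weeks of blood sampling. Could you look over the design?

Establish wear time on live pigs first. Tips packed with poorly soluble drug may take days to dissolve there, however quickly they work in wet excised skin or mice, so morning removal could leave almost no depot. Divide your animals among 24, 48 and 96 hours of wear. Examine and assay the used patches, and follow plasma across removal. Adopt the shortest tolerated period that leaves no tips, brings residual drug to a plateau and sustains exposure afterward. The evidence is limited and comes from minipigs, so let your growers decide.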